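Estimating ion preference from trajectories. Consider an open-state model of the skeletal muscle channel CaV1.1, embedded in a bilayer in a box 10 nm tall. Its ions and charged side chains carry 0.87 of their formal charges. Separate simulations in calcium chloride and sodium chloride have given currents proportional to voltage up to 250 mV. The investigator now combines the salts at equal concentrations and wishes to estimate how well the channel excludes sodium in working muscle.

Linear single-salt currents seem to justify running the mixture at 250 mV, where events accumulate quickly. They cannot, however, test the competition that produces selectivity. In a mixture, two calcium ions occupy the filter. A third can knock one through, whereas sodium must bypass them over a much higher barrier. In simulations, the resulting preference can shrink from tens to one at 100 mV to roughly parity at 200 mV.

The field should therefore be chosen from E = V/(fLz), where f is the scaling factor, Lz is the box height and V is about 100 mV or less. Here E should not exceed about 11.5 mV/nm. Accumulate tens of microseconds across replicates, divide calcium crossings by sodium crossings, and state the voltage and counting interval. Compare predictions or other models only at that effective voltage.

Evidence for the threshold is narrow and does not establish that real channels behave this way. To check a particular model, measure sodium conductance with and without calcium at each voltage. An intact block can suppress it several hundredfold.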